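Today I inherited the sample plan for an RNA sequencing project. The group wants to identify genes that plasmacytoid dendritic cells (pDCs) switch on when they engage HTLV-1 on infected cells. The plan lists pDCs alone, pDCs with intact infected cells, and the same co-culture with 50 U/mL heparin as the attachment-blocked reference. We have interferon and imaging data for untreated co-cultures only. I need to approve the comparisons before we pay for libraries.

The whole gene list depends on that reference being blocked, and I expect it to be more strongly stimulated instead. Heparin is a plausible competitor for free particles, but these cells hold virus in a surface matrix. That probably protects the virions while letting heparin's charged chains stick the matrix to pDCs. If contacts and interferon rise, our comparison could make induced genes appear repressed by attachment.

The basis for this expectation is narrow, so I want a pilot with our own line.

1. I will check contact dependence with infected-cell supernatant and a 0.4 µm transwell. A soluble TLR7 agonist, with and without heparin, will test pDC responsiveness.
2. I will combine about 20,000 cells of each type across heparin doses including zero and 50 U/mL, then read interferon at 20–24 hours, comparing within each donor and line.
3. I will set up parallel low-adherence wells with fluorescent infected cells. After 4–5 hours, I will harvest gently, fix, stain CD123 and collect about 8,000 imaging flow events, inspecting the pairs.
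4. Holding the input ratio fixed, I will calculate conjugates / (conjugates + single pDCs + single infected cells).
5. I will stimulate pDCs with viral biofilm, the isolated matrix, adding heparin only after extraction because earlier exposure may loosen it. A rise here would mean that cell pairing is not the whole story.
6. I will assay transmission in reporter T cells, since it may stay flat while sensing increases.
7. I will test the envelope's receptor-binding domain, which should lower binding, interferon and transmission.

If that domain inhibits as expected, it becomes our blocked reference, with a domain-only pDC sample to reveal its direct effects. If heparin raises pairing and interferon without shifting the agonist response, I will relabel it as a probable increased-adhesion condition. The library order waits until then.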